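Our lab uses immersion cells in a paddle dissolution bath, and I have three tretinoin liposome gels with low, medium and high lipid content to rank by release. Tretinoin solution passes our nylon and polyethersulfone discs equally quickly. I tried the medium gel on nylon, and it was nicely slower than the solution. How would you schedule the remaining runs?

Schedule all three gels on both discs, starting with the high-lipid gel, with matched pores and about six replicates. Immersion cells still put a membrane against your liposomes, which may associate with it. That could create the slowdown you liked, and even reorder the gels, while solution rates agree perfectly.

For each gel, compare the discs on release slope against root time, lag, and drug recovered by ethanol extraction. Abandon a disc that slows release, delays it and traps more drug. Rank on one with consistently short lags and low retention.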